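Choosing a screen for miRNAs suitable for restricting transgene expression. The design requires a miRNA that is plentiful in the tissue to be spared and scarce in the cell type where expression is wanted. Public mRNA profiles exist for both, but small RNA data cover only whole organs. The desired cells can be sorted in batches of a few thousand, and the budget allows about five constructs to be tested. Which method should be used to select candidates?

Use low-input small RNA sequencing on the sorted cells, and compare it with the organ data. A few thousand cells is workable with a kit such as QIAseq miRNA, ideally from three independent sorts, with the spared tissue run alongside.

Shortlist miRNAs above roughly 1,000 reads per million in the spared tissue, preferably much higher, and below about 100 in the desired cells, checking close family members too. If sequencing is unaffordable, run RT-qPCR for the organ's top 10 to 20 miRNAs.

Target depletion in the spared tissue's mRNA profile can help rank candidates, but scarcity in the desired cells needs measuring directly. Within one profile, raised targets are no better evidence of scarcity than unshifted ones, and may just reflect the kinds of genes targeted.

Test four candidates, each as four perfectly complementary sites in the 3' UTR, and keep the fifth construct as a control without sites. Measure expression in both cell populations.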